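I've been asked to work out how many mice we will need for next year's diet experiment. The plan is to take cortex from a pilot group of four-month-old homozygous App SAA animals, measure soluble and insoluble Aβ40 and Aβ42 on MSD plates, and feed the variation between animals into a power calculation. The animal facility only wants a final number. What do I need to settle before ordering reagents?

My number depends on the pilot's variance, and readings near the detection floor would add assay noise to it. So sensitivity comes first. I'd instinctively pick 6E10, since the Arctic mutation sits in 4G8's binding site, but the V-PLEX 4G8 kit detects Aβ more sensitively in exactly this brain material. The margin isn't established, so I can't turn it into a promised saving of mice. I'll run both pilot and main experiment on the 4G8 kit, and calculate group sizes from the pilot's concentrations and Aβ42/Aβ40 ratios.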